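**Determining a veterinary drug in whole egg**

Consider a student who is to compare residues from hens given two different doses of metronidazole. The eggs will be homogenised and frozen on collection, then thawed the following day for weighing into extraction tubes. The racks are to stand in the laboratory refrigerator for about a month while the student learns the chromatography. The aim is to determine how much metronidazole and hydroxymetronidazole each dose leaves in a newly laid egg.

An assay measures what is present at extraction, and in this case that will be far less than the hen deposited. Homogenate kept at 4 °C for a month typically loses more than half of its metronidazole and about three quarters of its hydroxymetronidazole. Almost none of either survives three months. The loss occurs in previously frozen egg from dosed hens at drug levels from a few micrograms to about two milligrams per kilogram, and at the bottom of that range a month can turn a positive into a negative. Breakdown by the egg's own chemistry is an untested explanation, and microbes introduced during blending might be responsible instead.

Storing both groups alike does not restore their true concentrations. Nor does an internal standard, which accounts only for events after its addition. The student should proceed as follows.

First, learn the assay before collecting the eggs. Second, divide each homogenate into dated portions and freeze them promptly at −20 °C. Third, analyse them within a month, extracting on the day of thawing. Both compounds are stable over this period, although by three months the frozen material loses roughly 15% of the drug and 20% of the metabolite.

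Any refrigerated wait beyond the day needs checking. Prepare several unspiked homogenates separately, with the usual handling and low but clearly quantifiable residues, and assay both compounds in triplicate. Store aliquots at both temperatures for the longest planned delay, then reassay against fresh standards. Agreement throughout, within assay variation, makes that routine acceptable. A fall in any refrigerated batch calls for freezing on arrival. If frozen aliquots fall too, examine the assay and shorten storage.

Samples already refrigerated for weeks cannot be reliably corrected using average losses. Freeze the remainder, state how it was kept, and interpret positive findings as minimum concentrations and negative findings as inconclusive.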